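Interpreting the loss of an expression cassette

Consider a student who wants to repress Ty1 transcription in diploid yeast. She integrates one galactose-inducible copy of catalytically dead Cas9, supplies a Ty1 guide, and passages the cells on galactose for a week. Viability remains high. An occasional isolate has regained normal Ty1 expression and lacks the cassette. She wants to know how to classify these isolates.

She can classify them as ordinary spontaneous escapers. That reading would mislead if an active nuclease were continuously cleaving the repeats. Cleavage probably drives the loss of CAS9 along with other changes, so survivors lacking the gene still tend to carry several alterations.

Her protein, however, is catalytically dead. It binds Ty1 without cutting, so there is no burst of nuclease damage to link cassette loss with rearrangements elsewhere. She should record how often escapers appear, exclude them from the repression measurements, and start fresh cultures from a verified frozen stock.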